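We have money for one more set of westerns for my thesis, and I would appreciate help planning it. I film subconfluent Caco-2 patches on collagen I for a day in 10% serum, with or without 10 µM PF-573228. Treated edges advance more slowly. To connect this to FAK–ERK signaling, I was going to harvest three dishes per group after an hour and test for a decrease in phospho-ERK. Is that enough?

A test for a decrease would miss the response I think you are most likely to get. Under your conditions, phospho-ERK can already exceed control at one hour and be nearly twice control when filming ends. This can accompany both slower edges and a real, partial loss of FAK phosphorylation. It is not universal, as other groups find lower or unaltered ERK phosphorylation in other lines, so your blots need to settle the sign for your cultures.

I would spend the money in this order.

First, rewrite the hypothesis as a change in either direction, and commit to a two-sided test before seeing any bands.

Second, collect at the end of the movie as well as at one hour. Give each harvest its own vehicle dishes, and copy the movie's dosing schedule. An early sample cannot tell you whether a response lasts or reverses.

Third, measure FAK-pY397 and total FAK beside phospho-ERK and total ERK. Reduced pY397 is your evidence of inhibition, and a darker ERK band does not cancel it.

Fourth, work out phospho divided by total for each lane, then divide the treated value by the vehicle value from that harvest. Anything above one is an increase.

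Fifth, use a small pilot on separate culture days to choose your sample size. Three dishes may be too few, particularly for the more variable late ERK signal.

Sixth, if the two times disagree in direction, fill in the hours between them and compare edge speeds over the same windows. Your movies already contain those speeds.

Finally, follow an increase with several concentrations and either FAK knockdown or an inhibitor of a different chemical class. If the budget will not stretch that far, report the increase and leave its cause open. You will not yet be able to distinguish lost feedback from off-target activity.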